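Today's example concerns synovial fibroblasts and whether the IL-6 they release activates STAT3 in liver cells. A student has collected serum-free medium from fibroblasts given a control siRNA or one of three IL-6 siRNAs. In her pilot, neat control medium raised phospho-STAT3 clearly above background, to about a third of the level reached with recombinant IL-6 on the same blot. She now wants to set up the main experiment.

She should compare control and knockdown media at full strength, side by side. You would dilute first if the medium drove the responding cells to their ceiling, because residual ligand and other secreted factors could then hold the signal up despite good silencing. But her control medium produces only a third of a response that these cells can demonstrably give. It is already submaximal, and diluting it would just push a useful signal towards background.

So let us go through the work. First, she measures IL-6 by ELISA in each medium, to confirm that all three siRNAs have depleted the secreted protein. She keeps fibroblast density, medium volume and conditioning time as they were in the pilot, since each affects potency.

Second, she starves the liver cells and completely replaces their medium with warmed, neat conditioned medium. Unconditioned medium provides the baseline, and recombinant IL-6 provides the positive control.

Third, she lyses every well at the early time used in her pilot, measures phospho-STAT3 relative to total STAT3, and repeats the experiment with independently prepared media.

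Fourth, if the signal drops, she adds recombinant IL-6 to the knockdown medium until it matches the control concentration. Restoration of the response would argue against an off-target effect of the siRNAs.

Fifth, she compares silencing with a neutralising antibody and with blockade of the IL-6 receptor. If these work better, she should consider whether some IL-6 survived the knockdown.

How should she read the outcome? A reduction that add-back reverses means that IL-6 contributes to the activity of this medium. If thorough depletion and the antibodies all leave the signal unchanged, she can reasonably conclude that IL-6 contributes little here. In either case, she reports that the medium was undiluted and confines her claim to these cultures.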